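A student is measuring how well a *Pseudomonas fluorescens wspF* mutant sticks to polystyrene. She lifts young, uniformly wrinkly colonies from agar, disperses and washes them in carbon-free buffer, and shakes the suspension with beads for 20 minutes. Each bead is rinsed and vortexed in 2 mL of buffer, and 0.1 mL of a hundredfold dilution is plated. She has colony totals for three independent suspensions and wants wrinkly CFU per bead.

Discounting these totals for a presumed smooth minority would understate attachment. Such a minority becomes substantial when a wrinkly population grows through a shaken overnight and a day with beads, giving variants with lower matrix costs generations in which to spread. These cells went directly from wrinkly colonies into 20 minutes in carbon-free buffer. They had no such period of liquid growth, so the ordinary calculation applies.

Suppose a bead releases N colony-forming units into a recovery volume V. Their concentration is N/V. Dilution by a factor D reduces it to N/(VD), and spreading a volume v gives an expected colony count of C = Nv/(VD).

Rearranging gives N = C × D × V/v.

Here D is 100, V is 2 mL, and v is 0.1 mL, so each colony represents 2,000 CFU per bead. She should multiply each total by 2,000 and report the three values as wrinkly CFU per bead, with their mean and spread. As with any plate count, the harvest must be well dispersed, because a clump forms only one colony.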